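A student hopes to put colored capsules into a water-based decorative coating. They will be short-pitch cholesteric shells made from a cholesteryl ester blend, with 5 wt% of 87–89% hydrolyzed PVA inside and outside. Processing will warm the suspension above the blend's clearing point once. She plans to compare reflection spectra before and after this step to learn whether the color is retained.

Question 1. What could defeat the comparison even if the capsules look sound while hot?

They could break on cooling. Short-pitch 6OCB-1-ene/RM257/S5011 shells in this PVA solution burst within seconds of returning from isotropic to cholesteric. Whether cholesteryl ester shells do so is unsettled, so she cannot assume survival.

Question 2. Which change should she try first if they break?

She should raise hydrolysis to at least 98% in both aqueous phases, matching molar mass and concentration. That keeps shells of the HDDA-containing version of that mixture intact, while changing molar mass alone does not. Their color returns with an irregular texture, and focal conic domains are largely or entirely suppressed.

Question 3. How should she choose the grade for her coating?

She should count intact shells in a small sample, heat until fully isotropic, cool at the process rate and count again. If the count holds, she keeps her grade. If it falls, she repeats with 98+% PVA, turning to concentration or ramp changes only if that also fails. She then makes the coating batch with the formulation that comes back whole.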